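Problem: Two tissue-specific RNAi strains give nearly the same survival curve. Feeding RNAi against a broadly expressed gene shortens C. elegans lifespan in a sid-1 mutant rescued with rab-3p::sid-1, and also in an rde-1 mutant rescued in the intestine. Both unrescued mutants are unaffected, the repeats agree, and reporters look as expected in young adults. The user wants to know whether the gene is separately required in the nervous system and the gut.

Reporting two separate requirements could count one intestinal effect twice. From about adult day 5, rab-3 transgenes can express in the gut, and rab-3p::sid-1 worms can respond to intestinal RNAi. Unrescued controls miss this because the transgene is the source.

The decisive check is to measure silencing of a fluorescent reporter in both neurons and intestine of aged rab-3p::sid-1 adults. Also image a promoter reporter on days 1, 5 and 10, with age-matched nontransgenic worms as the autofluorescence baseline. Test the strain on elt-2, bli-3 and unc-112 RNAi for intestinal, hypodermal and muscle activity. Run RNAi-competent and unrescued animals throughout, as sid-1 mutants may keep some gut silencing. Clean images or normal development alone do not clear the strain.

If silencing remains neuronal with age, a separate neuronal requirement is supported. If the gut is silenced, it could explain both curves, and a neuronal role remains possible but unproven. Few lines have been characterized, and leakage is not an established cause of lifespan changes, so test the stock in use.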